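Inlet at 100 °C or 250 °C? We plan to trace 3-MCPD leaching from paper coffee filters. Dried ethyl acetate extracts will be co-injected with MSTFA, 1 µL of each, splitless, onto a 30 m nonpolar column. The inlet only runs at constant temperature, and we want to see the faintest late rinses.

Best answer: Your inlet is also making the compound you detect, and the higher setting drives that step very hard. Useful output often peaks at moderate drive, because competing losses grow too. Lung organoids follow that pattern, for unknown reasons: the strongest push toward a mature cell type gives bright markers, but can leave clumps that yield few intact cells.

Here the drive is heat. MSTFA boils near 130 °C, so a hot liner probably loses it before silylation finishes. Your late rinses could then look clean while still carrying 3-MCPD.

Start at 100 °C, where the response can be higher than at the customary 200–250 °C, with 60 seconds splitless. Even then, expect only about a third of the fully derivatized signal, so add labelled 3-MCPD before extraction and inject your calibrants the same way. Labs disagree about the benefit, so try settings on both sides of 100 °C, including 250 °C, with four injections each. Choose by raw peak area and scatter, since isotope ratios hide the difference.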